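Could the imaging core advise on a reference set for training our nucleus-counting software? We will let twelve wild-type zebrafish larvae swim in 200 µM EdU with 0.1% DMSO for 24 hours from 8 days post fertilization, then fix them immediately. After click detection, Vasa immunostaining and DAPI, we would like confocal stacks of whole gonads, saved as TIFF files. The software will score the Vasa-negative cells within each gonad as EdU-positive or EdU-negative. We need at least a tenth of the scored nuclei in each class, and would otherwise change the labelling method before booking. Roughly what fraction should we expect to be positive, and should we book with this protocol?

Start with what the label records. EdU marks any cell that copies its DNA during the exposure, and that cell's daughters inherit the mark. A 24-hour soak therefore labels many more cells than are in S phase at any one moment. At 8 to 9 days, the gonad is small and its somatic cells, the Vasa-negative ones, are increasing in number. If half to three quarters are cycling, with cycles of one to two days, roughly a third to three quarters should become labelled. Those inputs are estimates, so the range has to stay broad.

Next, ask whether too few could be positive. The gonad lies deep in the body, but larvae this small take up dissolved compounds through the skin and gut, and a full day at 200 µM gives ample opportunity. The low DMSO concentration should be well tolerated. Prolonged EdU can slow later divisions, but cells affected that way are already labelled. Food matters more, because the yolk is gone by this age and hungry larvae cut back cell division.

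Now consider the opposite failure. Exceeding 90% would require almost every somatic cell to pass through S phase within one day. A developing organ usually includes resting and slowly cycling cells, so that is unlikely. Fixing immediately also leaves no chase period in which the label could fade.

Finally, twelve larvae should provide hundreds of somatic nuclei, enough to tell whether both classes clear a tenth. Click detection is compatible with Vasa staining and DAPI, and TIFF preserves the intensities your software needs.

Expect about half of the scored nuclei to be EdU-positive, plausibly 30 to 75%. The exact figure is uncertain, but I am fairly confident that both classes will exceed a tenth. Book with this protocol, keeping the larvae on their normal feeding during labelling.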